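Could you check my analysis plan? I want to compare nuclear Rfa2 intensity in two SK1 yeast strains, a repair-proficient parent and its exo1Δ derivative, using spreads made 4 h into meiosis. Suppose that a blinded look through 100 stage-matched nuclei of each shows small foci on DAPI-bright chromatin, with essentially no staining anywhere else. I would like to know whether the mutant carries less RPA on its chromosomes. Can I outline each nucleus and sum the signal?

Yes, sum the signal as you propose. Whole-nucleus Rfa2 becomes misleading when many nuclei contain large clumps of it in DAPI-poor regions. That happens in SK1 dmc1Δ rad51Δ spreads, and also in rad50S spreads, where breaks cannot be resected. Your blinded survey is the check for that problem, and with staining confined to small chromosomal foci in both strains, there is nothing to correct.

Stain the two strains side by side and image them at one exposure that saturates no pixels. With the file names still coded, choose nuclei at the same stage and draw each outline from the DAPI channel. For every nucleus, calculate:

Corrected intensity = summed Rfa2 signal − (outline area × mean nearby background).

Count foci too, so that you can tell fewer foci from dimmer ones. Repeat with independent sporulations, and treat each culture as one replicate when comparing the strains. Then report the corrected intensities as chromosome-associated RPA, with no masking step.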